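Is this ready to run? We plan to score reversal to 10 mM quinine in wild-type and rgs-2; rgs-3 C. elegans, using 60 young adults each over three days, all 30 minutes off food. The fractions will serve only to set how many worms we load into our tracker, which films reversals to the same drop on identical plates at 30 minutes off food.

Scoring a mutant once, on a common schedule, can turn lateness into apparent inability. Bacteria stressed by overproducing fatty acids, for instance, seem less viable than they are if counted before their late colonies emerge. Your double mutant is also late, needing about 60 minutes off food to avoid this dose normally, against 30 for either single mutant. To describe its sensitivity, you would need a time course of at least an hour, with wild type throughout.

But that error requires a conclusion reaching beyond the moment sampled. You only want to know how many worms reverse at 30 minutes, which is when your tracker will test them. Run it as written, and divide the number of reversals you need by each strain's responding fraction.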